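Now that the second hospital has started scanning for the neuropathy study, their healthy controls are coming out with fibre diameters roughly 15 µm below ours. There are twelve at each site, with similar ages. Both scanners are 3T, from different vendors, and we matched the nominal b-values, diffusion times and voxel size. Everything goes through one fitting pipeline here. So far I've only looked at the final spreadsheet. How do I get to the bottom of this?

The likeliest cause is that the true diffusion weighting differs despite the matched nominal values. In stimulated echo sequences, crusher and slice gradients add weighting that grows with mixing time, even in the reference images, and vendors handle this differently. That distorts the curve from which diameter is fitted. A real 15 µm difference between similar controls is unlikely.

Start by plotting axial and radial diffusivity against diffusion time for the same muscle at both sites, and look through a few raw datasets from each. Then scan a water or gel phantom at a known temperature with both protocols. Its diffusivity should be independent of time and direction. If it drifts, get the actual gradient timings and refit with full b-matrices, which can usually rescue existing scans. Bear in mind that your own site could be the biased one.

Next, check what the pipeline reads from each vendor. Mixing time may have been taken as diffusion time, or image scaling may have been lost in conversion. Tracing one subject per site from the DICOM headers to the fit inputs will reveal either, and both can be fixed by reprocessing. If the pipeline fixes the free diffusivity D0 from axial diffusivity, a small site bias there is amplified, because too high a D0 lowers diameter. Fit region-averaged radial diffusivity with D0 free, and if the gap closes, use those fits to calibrate the ratio of D0 to axial diffusivity for each scanner.

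If those are sound, compare SNR and fat suppression. The noise floor lowers diffusivity most at long times, so suspect it if low b-value SNR there is below about 20 to 25. Apply noise bias correction, or drop the longest time at both sites and see whether the gap shrinks. Residual fat appears as a shifted bright band on the diffusion-weighted images and also lowers diffusivity. Mask it out and improve the suppression for future scans.

Finally, scan three to five volunteers at both hospitals within a week, with the same joint position and no hard exercise beforehand. If they agree, look at recruitment and routine positioning. If an offset remains, include site as a covariate and keep patients and controls balanced at each. Ask the second hospital now to preserve its original DICOMs and log any protocol changes.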